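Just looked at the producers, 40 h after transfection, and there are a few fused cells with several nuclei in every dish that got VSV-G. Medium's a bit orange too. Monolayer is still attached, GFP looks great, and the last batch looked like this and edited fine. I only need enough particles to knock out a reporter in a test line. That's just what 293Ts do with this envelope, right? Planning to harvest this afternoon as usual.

Yes, that's normal for 293Ts expressing VSV-G, so harvest this afternoon as planned. VSV-G fuses membranes at mildly acidic pH, and a few syncytia with orange medium are typical of a dense, well-transfected dish at 40 hours. With an attached monolayer, strong GFP and a previous batch that looked the same and edited, there's no reason to change anything.

Collect the medium gently, since fused patches lift easily. Spin at about 500 g for five minutes, filter through 0.45 µm PES, and concentrate as you did last time. The particles will be fine at 4°C for a day or two, and anything you need later is best frozen at -80°C in single-use aliquots.

For the knockout, use the dose that worked before, with a well at about threefold either side and an untreated control. If the reporter is a stable fluorescent protein, allow five to seven days before scoring, because the existing protein has to dilute out and an early reading will underestimate editing.

If the cells are still well attached after collection, you can add fresh warm medium down the side of the dish and take a second harvest tomorrow as a spare. In future batches, I'd only harvest earlier or reduce the VSV-G plasmid if fusion spread across most of the dish and the cells began peeling off in sheets.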